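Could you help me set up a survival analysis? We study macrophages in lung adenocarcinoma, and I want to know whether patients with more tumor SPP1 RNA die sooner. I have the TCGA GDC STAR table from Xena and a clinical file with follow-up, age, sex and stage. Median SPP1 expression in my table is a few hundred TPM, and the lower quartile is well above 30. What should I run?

A standard Cox analysis of the table you have will do.

The first thing I looked at was abundance. When a gene sits around 1 TPM or less, a few differently assigned reads can plausibly reorder patients, and separate pipelines can give different survival answers. For such a gene, I would compare two quantifications in the same patients. Your median is hundreds of times higher, and even your lower quartile is well expressed, so that shortage of reads is absent.

1. Keep primary tumors, which have sample type code 01, and retain one sample per patient using a rule set in advance.
2. Join the clinical file by patient identifier. Use time to death, censor living patients at last follow-up, and record exclusions for missing data.
3. Leave the expression scale alone. Xena has already converted these values to log2(TPM + 1).
4. Among the included patients, subtract the mean and divide by the standard deviation. Keep this variable continuous, since splitting it into high and low groups discards information.
5. With R's survival package, fit `coxph(Surv(time, event) ~ z + age + sex + stage, data = d)`, treating stage as a factor. Settle on these covariates before seeing the results.
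6. Check proportional hazards with `cox.zph` and its plots. If stage violates the assumption, replace it with `strata(stage)`. Also check that a linear expression term is reasonable.
7. Give the hazard ratio per standard deviation, its 95% confidence interval, the numbers of patients and deaths, and the pipeline and release.

A ratio above 1 would mean that higher SPP1 accompanies a higher death rate after adjustment, with the interval showing how precisely you know that. Describe it as an association in this cohort. Bulk RNA alone will not tell you whether macrophages produced the transcript or whether it caused the outcome.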